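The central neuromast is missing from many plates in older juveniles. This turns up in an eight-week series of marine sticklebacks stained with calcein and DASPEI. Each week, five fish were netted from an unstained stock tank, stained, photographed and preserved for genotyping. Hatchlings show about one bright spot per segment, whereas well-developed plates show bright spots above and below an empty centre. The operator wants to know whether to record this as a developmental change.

Most people would score the images as they stand and arrange them by stage, and here that is the right course.

Missing spots deserve suspicion when the same stickleback has been through DASPEI several times, because repeat exposure is reported to make labelling unreliable. Failed staining can then imitate the loss of an organ. That warning is unquantified and findings differ among laboratories, so before adopting any restaining schedule, check it from start to finish against stage-matched siblings receiving their first dose.

In this series, every animal came from unstained stock and was preserved after imaging. The oldest fish therefore had one exposure, just as the youngest did, and repetition cannot explain the gap. A plate's original neuromast normally disappears from view as development proceeds.

Order the fish by plate count. Locate the midline from the plate ridge or neighbouring neuromasts, and classify each segment's neuromasts as absent, midline only or off the midline. Tabulate those classes against plate presence, and report the change as a developmental sequence inferred across fish.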